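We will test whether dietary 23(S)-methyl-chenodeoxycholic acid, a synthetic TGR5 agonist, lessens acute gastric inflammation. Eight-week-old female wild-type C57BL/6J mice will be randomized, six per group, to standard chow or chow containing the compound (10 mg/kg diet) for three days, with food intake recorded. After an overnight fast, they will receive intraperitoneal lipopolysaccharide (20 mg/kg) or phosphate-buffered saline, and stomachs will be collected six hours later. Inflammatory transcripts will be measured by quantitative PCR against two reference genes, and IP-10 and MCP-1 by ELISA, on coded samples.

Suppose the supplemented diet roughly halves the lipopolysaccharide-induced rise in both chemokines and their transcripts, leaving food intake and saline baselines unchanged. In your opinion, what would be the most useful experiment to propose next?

Your controls would support a real reduction in gastric chemokine induction, so the likeliest route to a wrong conclusion is attributing it to TGR5. The 23(S)-methyl group favours TGR5 over FXR, and your dose is modest, roughly 1.5 mg/kg body weight daily, which makes broad bile acid effects less likely. Still, an effect through another target would look identical in wild-type mice.

The compound could also act outside the stomach. Intraperitoneal lipopolysaccharide causes systemic inflammation, and TGR5 on macrophages could lower the circulating cytokines that drive gastric chemokines. That could plausibly account for much of a twofold reduction, although it would change the site of action without negating the protection.

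I would next repeat the experiment in TGR5-deficient (Gpbar1 knockout) mice alongside wild-type littermates, keeping both diets, both challenges and the same gastric readouts. The key test is whether the diet's effect on the lipopolysaccharide response differs by genotype. Compare each genotype with its own chow controls, since knockouts may respond more strongly, and save plasma for cytokines. I would expect the halving to recur in wild types and largely disappear in knockouts. Persistent protection would point to another target, while its loss would justify cell-specific deletion to locate the effect.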